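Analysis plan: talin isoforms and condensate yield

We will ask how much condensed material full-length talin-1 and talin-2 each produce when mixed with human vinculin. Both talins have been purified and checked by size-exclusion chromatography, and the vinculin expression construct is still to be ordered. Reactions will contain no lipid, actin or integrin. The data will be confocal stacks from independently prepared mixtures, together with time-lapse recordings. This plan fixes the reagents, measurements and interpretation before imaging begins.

Droplets in these stacks arise when vinculin is open enough to engage autoinhibited talin and join its dimers into a network. With talin-2, this requires disruption of both vinculin head–tail contacts. The common N773A/E775A mutant affects only one, so using it could leave us comparing empty images.

Construct. We will order full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q with a C-terminal SNAP–His tag, verify all five substitutions and express it in bacteria. The D1 fragment is excluded because it binds talin without condensing it. Both talins will retain their dimerisation domains.

Reactions. Premixed proteins will be diluted into 10 mM imidazole, pH 7.5, containing 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. Final salt, including carryover, will be matched between isoforms.

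Primary outcome. After one hour at room temperature, we will sum droplet volume within equal imaged volumes. Our provisional equimolar titration spans 1 to 6 µM and will be adjusted if necessary. We expect smaller droplets with talin-1.

Liquid behaviour. We will assess roundness, fusion and photobleaching recovery. Samples will be matched for age, since older droplets recover more slowly.

Controls. Wild-type vinculin and the fivefold mutant carrying the additional talin-binding mutation A50I should give no droplets. Talin-2 lacking its dimerisation domain should give far less condensate. N773A/E775A will be included as an expected negative, to check the two-contact requirement with our own preparations.

Interpretation. If talin-2 fails to condense with the fivefold mutant, we will recheck the vinculin before changing the crowder. We will not claim that all five substitutions are individually necessary, or extend our conclusions to cells or other buffers.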